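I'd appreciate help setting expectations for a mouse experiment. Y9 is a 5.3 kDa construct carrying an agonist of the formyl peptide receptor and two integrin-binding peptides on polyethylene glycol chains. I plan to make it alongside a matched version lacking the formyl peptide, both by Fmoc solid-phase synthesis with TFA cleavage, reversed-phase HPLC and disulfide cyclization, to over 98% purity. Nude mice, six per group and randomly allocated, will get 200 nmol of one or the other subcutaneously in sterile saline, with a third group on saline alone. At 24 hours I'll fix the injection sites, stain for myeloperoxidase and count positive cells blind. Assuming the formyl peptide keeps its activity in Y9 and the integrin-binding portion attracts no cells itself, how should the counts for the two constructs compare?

Consider a neutrophil passing the injection site. Nude mice lack mature T cells, but this cell works normally. About a milligram of Y9 is spreading from the depot, and within hours the neutrophil senses the formyl peptide, adheres and crawls out. Near the depot its receptors may desensitize, but by then it is already in the tissue you will section.

Will it still be there at 24 hours? A 5.3 kDa construct will drain away, and the influx may peak earlier. However, 200 nmol is a large dose, recruited neutrophils release signals that attract more, and they can persist in tissue for a day or so. Arriving monocytes can also stain for myeloperoxidase. Losing the difference would require almost complete resolution, which is unlikely.

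The cell could also respond to needle injury, residual trifluoroacetate or endotoxin. These would have to cause substantial inflammation to hide an active agonist. Chemical synthesis and HPLC make heavy endotoxin contamination unlikely, and the matched construct shares the counterion and handling, provided both solutions are near neutral pH.

You should expect clearly more myeloperoxidase-positive cells with Y9, with the matched construct at or slightly above saline. The fold difference can't be predicted, but the excess can reasonably be attributed to the formyl peptide.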